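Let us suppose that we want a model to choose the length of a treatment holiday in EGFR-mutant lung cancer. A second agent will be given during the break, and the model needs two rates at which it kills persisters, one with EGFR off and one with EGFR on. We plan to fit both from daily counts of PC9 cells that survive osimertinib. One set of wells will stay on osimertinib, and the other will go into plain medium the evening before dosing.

Notice that our equations refer to the state of EGFR, while our experiment only controls what is in the medium. Those can come apart. In a related system, ALK1903 persisters, the target's phosphorylation is still low a day after alectinib is taken away, and is restored by roughly two weeks.

If our cells behave similarly, we will measure the EGFR-off rate twice and give it two names. The model will then predict that the second agent works throughout a long holiday, although we never tested it with the receptor active.

So before fitting, we blot phosphorylated and total EGFR from companion vehicle wells collected at dosing. Untreated parental cells define on, and persisters kept in osimertinib define off.

If the washed cells resemble the parental ones, we fit both rates as planned. If they are low, we blot again at the final count and leave the EGFR-on rate unfilled. We then try following the washout over about two weeks, and fit that rate from cells dosed at the earliest recovery, once we have confirmed that they still tolerate osimertinib.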